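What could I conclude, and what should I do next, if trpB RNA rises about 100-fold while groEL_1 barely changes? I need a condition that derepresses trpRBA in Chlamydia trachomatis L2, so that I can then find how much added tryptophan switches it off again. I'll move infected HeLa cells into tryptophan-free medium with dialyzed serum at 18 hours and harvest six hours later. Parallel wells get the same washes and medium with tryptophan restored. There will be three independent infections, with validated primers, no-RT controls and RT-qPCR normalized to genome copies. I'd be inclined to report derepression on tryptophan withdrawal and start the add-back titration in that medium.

The washes and medium change remove tryptophan, but they also cool the cells briefly, replenish glucose and discard conditioned medium. Dialysis strips other small molecules from serum and could alter iron availability, which matters because trpRBA also responds to iron through YtgR. However, the parallel wells receive the same washes and serum, so none of these effects alone can explain a difference between the arms. Residual tryptophan from host pools or protein turnover would weaken induction, and a 100-fold rise would show that depletion was sufficient.

Withdrawal itself does more than deprive TrpR of its corepressor. It slows translation and genome replication and can push the bacteria toward persistence. Fewer genomes in the starved wells could shift the normalized values, but six hours allows only about two or three doublings, far too few to account for 100-fold. A denominator effect, a difference in RNA recovery or a general rise in transcription would also move groEL_1. Its stability argues against all three, although it does not prove that the bacteria are unstressed.

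Extraction carries genomic DNA along with RNA, and the primers can amplify either, but the no-RT controls would expose that contribution. A low repressed baseline may make the exact fold change imprecise without putting its direction in doubt, and three independent infections will show how reproducible it is.

Added tryptophan will feed the HeLa cells and restore bacterial translation as well as bind TrpR. The titration will therefore measure the concentration supplied in the medium that shuts expression off in this culture system, which is the quantity sought. It does not require proof that TrpR alone mediates the response.

If the rise holds across the three infections relative to the tryptophan-restored wells, it supports reporting derepression of trpRBA on tryptophan withdrawal, as measured by trpB RNA. The add-back titration should go ahead in that medium as planned.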